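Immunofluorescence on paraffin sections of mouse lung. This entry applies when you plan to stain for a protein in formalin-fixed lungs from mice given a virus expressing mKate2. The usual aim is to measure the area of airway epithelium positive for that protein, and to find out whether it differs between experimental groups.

1. Keep the Texas Red channel for mKate2. The protein still fluoresces clearly after fixation, embedding and dewaxing. Those filters also collect Alexa Fluor 594, so using that dye can make reporter cells count as stained tissue.
2. Try Alexa Fluor 647 first, because it is read in a separate channel. Alexa Fluor 488 is an option where green autofluorescence is low.
3. Run one reporter-positive and one reporter-negative section through everything, including retrieval, without antibodies. They reveal what the tissue contributes by itself. Match their processing and disease or treatment, since injury can change autofluorescence.
4. Image both with your intended exposure, threshold and display settings, so that the check applies to your measurement. Two blank sections mean the channel is usable. Signal confined to the positive section comes from the reporter, while signal in both is autofluorescence that needs attention.
5. Set the threshold against these controls before measuring, so that positive area reflects the stain.
6. Replace slides that already carry both red signals. Thresholds cannot separate equally bright signals, and masks can erase real target, so stain fresh sections.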